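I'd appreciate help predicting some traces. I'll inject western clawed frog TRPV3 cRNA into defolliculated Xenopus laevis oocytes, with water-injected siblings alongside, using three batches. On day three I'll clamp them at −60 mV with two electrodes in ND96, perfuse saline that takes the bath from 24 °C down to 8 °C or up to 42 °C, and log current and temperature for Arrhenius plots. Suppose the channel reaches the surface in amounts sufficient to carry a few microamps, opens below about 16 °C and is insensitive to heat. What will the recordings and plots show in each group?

Let's imagine we wrongly credit TRPV3 with a cold current although the water controls look flat. We would need something peculiar to injected cells, such as expression-related leak or calcium entry recruiting the oocyte's chloride channels. Ordinary leak shrinks on cooling, so it is unlikely to produce microamps with a sharp threshold. Chloride current could enlarge or reshape the response, but would follow TRPV3 opening. Native cold responses and electrode drift should amount to roughly tens of nanoamps and would also appear in the siblings.

So we expect injected oocytes to hold near baseline until about 16 °C, then develop an inward, downward current reaching up to a few microamps, possibly desensitising, and resolving on rewarming. Water-injected cells should stay nearly flat during cooling. Heating to 42 °C should give only a modest, similar increase in background current in both groups.

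When we plot log current magnitude against 1/T, the injected cells should show a break near 0.00346 per kelvin, or 16 °C. Beyond it, current climbs steeply towards the colder side, giving an apparent Q10 well below one, before perhaps levelling off or falling. Controls and heating runs should give shallow plots without a comparable activation break.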